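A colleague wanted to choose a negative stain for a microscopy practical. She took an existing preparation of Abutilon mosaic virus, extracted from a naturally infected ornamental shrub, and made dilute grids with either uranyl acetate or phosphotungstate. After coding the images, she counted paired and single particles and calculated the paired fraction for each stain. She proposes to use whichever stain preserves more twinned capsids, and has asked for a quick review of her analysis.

Treating every pair as geminate is the usual shortcut, and it fails when separately expressed coat protein packages full-length DNA. Two distinct shells can then lie together and band normally, so only pairs with a straight, full-width seam qualify. Her particles, however, came from a naturally infected plant, where nearly all capsids are true geminates. There is no reason to expect a hidden population of doubles. Her calculation of pairs/(pairs + singles) is suitable, and she should choose the stain that gives the consistently higher value across grids.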